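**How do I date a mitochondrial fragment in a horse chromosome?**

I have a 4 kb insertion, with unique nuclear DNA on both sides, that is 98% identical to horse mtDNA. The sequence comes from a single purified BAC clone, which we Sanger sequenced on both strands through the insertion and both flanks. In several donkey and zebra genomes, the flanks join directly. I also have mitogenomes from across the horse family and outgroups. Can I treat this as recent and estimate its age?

Sequences like yours arise when a piece of mtDNA is captured during repair of a chromosome break. The nuclear copy then changes slowly while the mitochondrial lineage changes quickly, so high identity normally means recent arrival.

That reading becomes doubtful when the sequence is a whole-genome consensus, because mitochondrial reads can apparently overwrite an old insertion during assembly or polishing. Yours was read directly from one purified clone containing both flanks. No pool of mitochondrial reads contributed to it, so take the 98% at face value and date it as usual.

1. Align the insertion to a horse mitogenome concatenated twice, so that a match crossing the origin stays intact. Remove the control region and keep alignments over 150 bp.

2. Set the bracket. Clean empty sites in several donkeys and zebras suggest arrival after their lineage separated from that of horses.

3. Reconstruct the ancestral mitogenome of living equids from your alignment, and take a published age T for that ancestor.

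4. List the positions in your segment where the ancestor and the modern horse differ. Calculate f, the fraction at which the insertion matches the modern horse.

5. Calculate the age as (1 − f) × T. For example, an f of 0.75 would give a quarter of T. This approach suits insertions above 80% identity and younger than about 10 million years, so you do not need the distance formula used for older ones.

6. Place the insertion in a mitochondrial tree. It should fall on the horse side of the split, in keeping with your estimate and bracket.

Report a range, because T is uncertain, informative sites may be few, and such estimates fairly often land outside their brackets. With a directly read sequence and empty sites in close relatives, you have good grounds to call it recent.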